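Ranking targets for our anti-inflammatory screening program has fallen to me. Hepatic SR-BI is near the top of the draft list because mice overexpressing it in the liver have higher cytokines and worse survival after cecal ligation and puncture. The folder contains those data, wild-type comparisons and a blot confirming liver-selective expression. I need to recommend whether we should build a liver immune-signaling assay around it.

We could end up screening the wrong biology. Liver-selective expression can still deprive the adrenals of HDL cholesterol, nearly exhausting their resting stores and limiting corticosterone in sepsis. Nothing in this folder tests that possibility.

My recommendation is to make funding conditional on adrenal lipid histology, septic hormone levels, and a survival experiment crossing both genotypes with steroid replacement or vehicle. I will score benefit within genotype, because equal survival can also result from steroids hurting normal mice. If overexpressers show both adrenal deficits and real rescue, the case for this assay weakens.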